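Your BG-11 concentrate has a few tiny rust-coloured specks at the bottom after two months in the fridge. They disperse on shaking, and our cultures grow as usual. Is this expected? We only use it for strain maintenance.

Yes, that is normal for BG-11 concentrate, and you can keep using it. The specks are almost certainly a little iron from the ferric ammonium citrate, which slowly comes out of solution as hydroxide or phosphate during storage. With so little sediment and your cultures growing as usual, there is no reason to replace the bottle for strain maintenance.

Shake it well just before measuring, so that each batch of medium gets its share of the iron. Avoid filtering the concentrate or pouring off only the clear liquid, since both leave that iron behind. A faint precipitate in the diluted medium after autoclaving is also common and harmless.

Keep the bottle tightly capped in the fridge and away from light, which breaks down the iron citrate complex. If you get through it slowly, dividing it aseptically into smaller bottles while well mixed saves opening the whole stock each time.

I would only replace it if it turns persistently cloudy, grows anything fuzzy or develops a heavy deposit that will not disperse, or if cultures start yellowing sooner than usual.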